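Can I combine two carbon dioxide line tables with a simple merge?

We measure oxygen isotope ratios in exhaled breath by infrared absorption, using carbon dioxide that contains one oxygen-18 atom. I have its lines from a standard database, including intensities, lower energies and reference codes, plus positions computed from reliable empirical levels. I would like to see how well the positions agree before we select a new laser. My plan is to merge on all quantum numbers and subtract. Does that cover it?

Best answer: A quick merge could report perfectly good positions as wrong by tens of wavenumbers. Even a standard database can carry incorrect P/Q/R letters on a large share of lines while their positions, intensities and lower states remain sound. The wrong letter gives the wrong upper J, so you subtract the position of a different transition. The offset is about 2BJ, and with your rotational constant B near 0.37 cm⁻¹, that exceeds 20 cm⁻¹ at J = 30.

This is documented for only one isotopologue of another molecule, in one release, with no known cause. Your table may be fine, and here is how to tell.

1. Use the reference codes to obtain the parent list. Mark positions as empirical or calculated, and put incompletely assigned lines aside.
2. Find each line in the parent without using branch, upper J or upper parity. This is the essential step. Demand an identical lower-state assignment, a wavenumber within 0.005 cm⁻¹ and an intensity within a factor of two. Align temperature and abundance conventions first, which matters greatly for a rare isotopologue. Tighten and loosen the limits to check that matches remain unique.
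3. Count how many lines agree, carry different upper labels or have no partner. If mislabelling is negligible, use your simple merge.
4. Otherwise, compare E″ + ν with your reliable levels at J″ − 1, J″ and J″ + 1, and take the allowed one that fits. This also works without the parent. Read some raw records to rule out your parser, then fix the branch and e/f parity, saving the old values.
5. Merge on the repaired labels with no wavenumber cutoff, which would hide real disagreements. List relabellings, position differences and unmatched lines separately.

Finally, plot absolute residuals against wavenumber on a log scale, before and after, marking strong and weak lines. Label errors should disappear from both. Calculated positions may still deviate, and those need better values before you choose a laser around them.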